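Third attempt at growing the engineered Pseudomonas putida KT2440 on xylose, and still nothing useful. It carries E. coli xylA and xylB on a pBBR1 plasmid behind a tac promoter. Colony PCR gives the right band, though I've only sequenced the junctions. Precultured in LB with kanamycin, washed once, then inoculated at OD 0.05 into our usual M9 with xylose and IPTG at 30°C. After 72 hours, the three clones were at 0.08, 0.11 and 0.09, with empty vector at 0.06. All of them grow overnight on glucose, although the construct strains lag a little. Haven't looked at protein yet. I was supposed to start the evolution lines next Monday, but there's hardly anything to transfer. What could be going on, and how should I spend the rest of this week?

My best bet is that glucose dehydrogenase (Gcd) is oxidising your xylose to xylonate, a dead end in KT2440. Poor uptake comes next, since it has no dedicated xylose transporter, followed by a faulty or poorly expressed insert.

- Today, send the whole plasmid for sequencing and test the spent medium. Xylose loss and falling pH, even with empty vector, point to Gcd. Request a gcd deletion strain or order the primers now.
- Tomorrow, run soluble and insoluble fractions from induced cells on a gel, and assay XylA and XylB if possible. Missing protein calls for checking the ribosome binding sites, while insoluble protein calls for less IPTG.
- By midweek, inoculate induced M9 glucose precultures at OD 0.2 into 5 g/L xylose, with and without 0.5 g/L glucose. Include empty vector and glucose alone, since extra yield over both indicates assimilation. Try 15 g/L xylose too, as an inefficient route may need more substrate, but check the pH in case Gcd just makes more acid.
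- On Friday, if the enzymes look fine but growth is still flat, plan to add the E. coli transporter gene xylE as well as deleting gcd.

Start on Monday only if xylose reproducibly adds biomass, using limiting glucose to sustain transfers and tapering it off. Otherwise, take two or three weeks to build the gcd deletion with xylE and xylAB, an established starting point for evolution on xylose.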